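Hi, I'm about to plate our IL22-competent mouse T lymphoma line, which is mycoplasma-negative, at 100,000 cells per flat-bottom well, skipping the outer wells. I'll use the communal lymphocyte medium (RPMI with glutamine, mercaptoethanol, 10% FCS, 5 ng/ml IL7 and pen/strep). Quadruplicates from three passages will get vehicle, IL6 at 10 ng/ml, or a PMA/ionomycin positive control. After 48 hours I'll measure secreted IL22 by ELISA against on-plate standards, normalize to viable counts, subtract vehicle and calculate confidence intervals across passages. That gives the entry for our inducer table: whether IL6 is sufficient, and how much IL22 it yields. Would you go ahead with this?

Your vehicle and IL6 wells share the cells, medium and timing, so the difference between them should belong to IL6. Skipping the outer wells limits evaporation, mycoplasma is excluded, and calculating intervals across passages avoids treating quadruplicates as independent experiments. IL6 might change cell number over 48 hours, but your viable counts give a reasonable correction, and PMA/ionomycin will help you interpret a negative.

The table entry makes a further claim, though. Someone reading that IL6 is sufficient will picture cells given IL6 as the only added cytokine. Yours will receive IL6 plus 5 ng/ml IL7, because that comes with the communal medium. Could IL22 output feel the difference? Quite plausibly. That is an active dose, and T lineage cells often carry the receptor. IL6 signals mainly through STAT3, while IL7 engages STAT5 and PI3K, which can alter both cytokine transcription and the metabolic capacity to sustain secretion. I can't tell whether your line responds that way, but nothing you describe excludes it.

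It is tempting to say that IL7 is in the vehicle too and therefore subtracts out. Subtraction only removes what IL7 does on its own. If neither cytokine induces IL22 alone but the pair does, you would see a clean baseline, a strong response and good agreement across passages, and you would wrongly record IL6 as sufficient. If IL7 merely amplifies or dampens the response, the yield would be wrong instead. Your positive control would reveal neither problem. Serum is also a background input, but readers expect it in ordinary culture, whereas they would not assume a recombinant cytokine.

Most established lymphoma lines grow without IL7, so removing it should cost little more than a fresh bottle. I would make the same medium without IL7, wash the cells into it, and run your three conditions there. Use the viable counts you already plan to confirm that the vehicle cells stay healthy. If they do, enter the result as IL6 alone. If they don't, repeat with IL7 and label the entry as the response to IL6 in its presence.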